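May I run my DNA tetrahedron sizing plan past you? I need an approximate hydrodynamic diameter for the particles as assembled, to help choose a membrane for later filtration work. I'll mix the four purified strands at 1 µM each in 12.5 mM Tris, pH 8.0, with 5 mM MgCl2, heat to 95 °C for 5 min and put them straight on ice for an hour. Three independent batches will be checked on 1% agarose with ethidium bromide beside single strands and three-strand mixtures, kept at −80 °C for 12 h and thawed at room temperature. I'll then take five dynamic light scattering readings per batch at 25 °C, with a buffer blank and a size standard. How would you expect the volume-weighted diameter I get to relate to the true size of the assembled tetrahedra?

If the diameter proved wrong despite a clean gel, blank and standard, the unobserved step would be freezing, which comes after the gel. Ice formation concentrates DNA and magnesium and could encourage aggregation. However, this is one freeze and thaw of a small, closed structure in a stabilising magnesium buffer, without the cumulative stress of repeated cycling. A substantial fraction would have to change to move the main volume-weighted peak, which is unlikely.

A second possibility is that dust or a few assembly multimers dominate the light. Assuming typical strands of 55 to 65 bases, the sample contains roughly 0.07 to 0.08 mg/mL DNA and scatters weakly. Rare large particles can therefore inflate the intensity distribution and Z-average, but volume weighting largely discounts them, provided the fast decay from the tetrahedra is resolved above the blank. Abundant multimers would appear as slower material on the gel.

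The main volume-weighted peak should therefore be a reasonable approximation to the hydrodynamic diameter as assembled, roughly 7 to 12 nm for strands of that length, perhaps slightly raised by unresolved dimers. It describes a sphere with the same diffusion rate, so it need not equal the edge length. The plan is adequate for choosing a membrane, with pores well below that size for retention or well above it for passage. A main peak at several tens of nanometres would instead suggest aggregates and warrant comparison with an unfrozen aliquot.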